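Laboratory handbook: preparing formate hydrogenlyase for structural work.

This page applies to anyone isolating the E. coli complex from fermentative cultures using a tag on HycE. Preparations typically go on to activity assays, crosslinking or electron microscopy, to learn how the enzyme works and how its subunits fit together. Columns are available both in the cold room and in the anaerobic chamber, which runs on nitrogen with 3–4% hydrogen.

1. Decide what you will measure, because conditions that protect cofactors need not preserve subunit contacts.
2. For hydrogenase activity or active-site structure, use the chamber, since air damages the [NiFe] site.
3. For FdhF contacts, handle everything in air from lysis onwards. Some FdhF then stays bound, whereas purification under hydrogen removes nearly all of it.
4. Confirm co-eluting FdhF by gel and mass spectrometry before scaling up, because the evidence is limited and activity cannot show its presence.
5. Describe those contacts as air-exposed, since oxygen alters parts of the complex.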